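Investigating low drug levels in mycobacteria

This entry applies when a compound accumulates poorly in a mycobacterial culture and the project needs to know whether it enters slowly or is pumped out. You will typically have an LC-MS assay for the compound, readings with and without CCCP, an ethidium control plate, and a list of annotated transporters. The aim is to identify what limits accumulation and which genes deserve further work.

Never discard proton-driven pumps because CCCP raised ethidium but left your compound unchanged. The dye may respond differently, and cell density or incubation time may affect CCCP. Match conditions and record any remaining null as "no detectable CCCP effect." Evidence for this failure is narrow and its frequency unknown, so test your own case.

1. Select candidates across families, preferably from a transposon screen at partial inhibition. Verify that knockdown increases drug sensitivity, since screens yield false hits.
2. Deplete by inducible CRISPR interference for 18–24 hours. To establish specificity, include a non-targeting guide and same-family non-hits.
3. Treat half of each culture with paraformaldehyde for one hour, at 2% for ethidium or 4% for LC-MS. Active transport stops, while gross envelope defects persist.
4. Validate fixation, because the interpretation rests on it. CCCP must increase ethidium only in living cells, and a known wall defect must increase it in both preparations.
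5. Measure the compound, starting with 20 µM, four hours and two cold washes. Correct for dose and biomass with A = pellet signal / (initial medium signal × optical density), after normalizing both signals to an internal standard.
6. Compute R = A(depleted)/A(undepleted) within each preparation, because fixation moves the baseline. Compare biological replicates. **R above one in live cells alone suggests efflux.** Elevation in both suggests a permeability defect without excluding efflux.
7. Test permeability independently with calcein AM, which should be unchanged for a selective pump. Dyes can disagree and cannot replace drug measurements.
8. Complement with the guide-resistant gene and its operon partner, and separately with a predicted inactive mutant at comparable expression. **Lower accumulation with only the active protein shows that activity is required.** Growth is unsuitable here because inactive protein can partly restore it.

Agreement supports efflux without proving direct transport. Redundancy can conceal a pump. Distrust the fixed comparison if controls fail or if uptake or breakdown requires metabolism.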